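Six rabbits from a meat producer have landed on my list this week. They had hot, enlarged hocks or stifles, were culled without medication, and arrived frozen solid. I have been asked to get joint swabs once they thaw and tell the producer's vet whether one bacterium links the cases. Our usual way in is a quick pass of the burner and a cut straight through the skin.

I doubt a moment's heat will reach everything under that fur, and shared skin flora could look like a shared infection. I will clean each site and wet it with 70% alcohol first. Only when the fur is completely dry and the alcohol put away will I flame for 2–4 seconds. Stray bacteria will still get through fairly often, so each rabbit's normal-looking opposite joint gets swabbed first for comparison. I am borrowing from slim evidence in piglets, which means recording how many plates come back mixed in both sets.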